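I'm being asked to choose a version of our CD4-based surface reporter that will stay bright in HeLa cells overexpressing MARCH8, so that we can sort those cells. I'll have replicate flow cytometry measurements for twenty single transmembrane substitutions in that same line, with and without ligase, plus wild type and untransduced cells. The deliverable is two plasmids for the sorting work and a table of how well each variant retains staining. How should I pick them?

I should rank the mutants directly and take the two that combine strong surface expression with the least downregulation. For each, I'll calculate susceptibility as 1 − (log P − log B)/(log M − log B), where P and M are geometric mean fluorescence with and without MARCH8 and B comes from untransduced cells. I want values near zero, consistent replicates and enough brightness for a clean sorting gate.

Resistant mutants can mislead when someone takes them as proof that the native residues are required, since a ligase may tolerate replacement of the whole segment despite being stopped by a single change. A claim like that would call for a polyvaline helix. My job is only to find variants that stay on the surface, and the measurements test exactly that, in the cells we'll use. A variant will serve equally well whatever the reason for its escape.

I'll head the table "Substitutions that impair reporter downregulation by MARCH8" and hand over the best two plasmids from the existing panel.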